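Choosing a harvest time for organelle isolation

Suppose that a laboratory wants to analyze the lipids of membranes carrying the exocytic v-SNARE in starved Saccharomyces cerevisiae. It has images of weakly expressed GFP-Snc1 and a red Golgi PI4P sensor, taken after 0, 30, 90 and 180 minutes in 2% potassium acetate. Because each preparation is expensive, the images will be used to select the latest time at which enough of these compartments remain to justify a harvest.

A quick reading would suggest that the compartments disappear and that a late harvest is pointless. Yet both signals can disperse while the membranes persist. Snc1 at low expression becomes diffuse in nearly all cells, and the sensor detaches as Golgi PI4P falls. Meanwhile, the paralog Snc2 remains bright on an altered trans-Golgi network.

Repeat the time course before choosing. Fuse one GFP to the N-terminus of Snc2 at its chromosomal locus, under the SED5 promoter. Mark the compartment with the transmembrane protein Drs2, bearing three mCherry copies at its C-terminus. Do not reverse the colors, because mCherry-Snc2 is dim.

At every time point, collect stacks through whole cells, record the proportion with foci in each channel, and then verify that the foci coincide. Choose the latest time at which doubly labeled structures are still common. Most cells should retain one or two large Drs2 foci even late in starvation.

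This behavior has not been established across strain backgrounds, so image the original Snc1 strain in parallel before committing to a preparation.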